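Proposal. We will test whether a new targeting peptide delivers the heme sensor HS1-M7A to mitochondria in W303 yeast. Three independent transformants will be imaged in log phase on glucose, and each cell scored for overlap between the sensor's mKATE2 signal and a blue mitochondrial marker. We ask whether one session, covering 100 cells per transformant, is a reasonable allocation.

Review. This tool earned its reputation in a different laboratory stock, and a stock's unnoticed mutations can shape what everyone expects. In rd6 mice, a stowaway second mutation can make slow retinal degeneration appear rapid.

Likewise, M7A's customary 20–50% occupancy reflects defective HAP1 in S288C yeast. W303, with functional Hap1, has less free heme without being deficient. Someone seeking a cytosolic decrease there would usually find M7A nearly empty and want HS1, at about 70%.

Your sensor may well be nearly empty too, but that matters only when heme binding is the readout. You are scoring the position of mKATE2, the reference fluorophore, which shines whether or not heme is bound. Keep M7A and book the single session. Score the 100 cells each, and treat the three transformants as your replicates.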